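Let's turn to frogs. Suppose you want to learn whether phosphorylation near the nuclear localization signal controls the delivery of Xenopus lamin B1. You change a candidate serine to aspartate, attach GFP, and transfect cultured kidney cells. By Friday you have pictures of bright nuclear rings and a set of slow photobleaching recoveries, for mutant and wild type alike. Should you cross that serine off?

Not yet. Ask yourself what makes a ring. Polymerization can, but so can the farnesyl group on the lamin's tail, which sticks to membranes. Now ask what makes recovery slow. You get the same two answers. A defective protein may pass both tests on the strength of its lipid.

So take the lipid away. Change the CaaX cysteine to serine in your mutant and in the wild type, and run those beside the original pair, in one cell line at matched brightness. Why alter the wild type too? Because even a healthy lamin targets the rim less well without its anchor, and you need that baseline.

Count roughly 200 cells for each construct after one day and again after two, as import takes time. Call a cell nuclear or cytoplasmic if that compartment holds at least 75% of the signal, and otherwise mixed. Then bleach, comparing like compartments. A gap that opens only in the lipid-free pair suggests compensation, though cytoplasmic buildup could reflect either import or retention. We are extrapolating from a single fly mutant, and these four constructs let you check the frog.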